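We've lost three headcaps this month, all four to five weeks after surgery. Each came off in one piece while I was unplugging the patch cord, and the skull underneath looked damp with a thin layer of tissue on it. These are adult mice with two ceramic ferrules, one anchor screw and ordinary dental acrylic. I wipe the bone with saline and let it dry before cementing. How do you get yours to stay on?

The cement most likely never bonded to the bone. Saline leaves periosteum behind, and ordinary acrylic barely adheres to skull, so tissue grows underneath until one screw is taking all the load.

Scrape the exposed skull completely clean, swab briefly with 3% hydrogen peroxide, rinse, and stop any bleeding. Crosshatch the bone with a scalpel and dry it thoroughly. Cover it and the ferrule bases with C&B Metabond, let that set, then build up with acrylic. Keep cement off muscle and seal the skin edges with Vetbond. OptiBond with light-cured composite is a good, faster alternative. If you only have acrylic, use two or three screws in different skull plates.

Unplugging matters too. Hold the cap itself and ease the sleeve off with a gentle twist, so the skull takes no force, and replace any sleeves that grip too hard. Start that now with your remaining mice, and have the vet look at any cap that rocks or has discharge, since infection also loosens them.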